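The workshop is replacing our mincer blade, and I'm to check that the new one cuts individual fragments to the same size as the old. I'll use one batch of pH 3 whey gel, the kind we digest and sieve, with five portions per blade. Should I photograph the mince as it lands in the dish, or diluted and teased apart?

Teasing a sample apart discards any record of which pieces were attached. That matters when the result depends on whole groups. In digestion, this sticky gel probably forms clumps that a sieve retains, so dispersed pictures overpredict passage.

It may well clump in my dish too. But I'm asked only what size the blade cuts, and a fragment is the same size whether or not it later sticks to another. No passage is being predicted.

I'll therefore use dispersed images. I'll dilute all ten portions alike, separate the fragments gently, photograph them at one magnification, and compare median diameters between blades against the scatter among portions.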